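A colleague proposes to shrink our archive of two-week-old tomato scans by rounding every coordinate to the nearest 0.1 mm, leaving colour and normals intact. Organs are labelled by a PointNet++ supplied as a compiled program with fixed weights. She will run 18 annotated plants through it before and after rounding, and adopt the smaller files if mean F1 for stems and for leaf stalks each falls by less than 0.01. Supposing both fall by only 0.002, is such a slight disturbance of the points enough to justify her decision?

Yes, her comparison answers the question she is asking.

There is a nearby task in which slight disturbances are too timid. When a network is trained on a small set of young tomato clouds with colour and normals, light coordinate jitter does almost nothing, whereas jitter of 4-11% of plant height clearly improves stem and leaf stalk segmentation over no augmentation. Someone choosing training settings should therefore search well beyond what looks realistic.

Her program, however, has fixed weights. It learns nothing from the clouds she gives it, so moving their points can neither reduce overfitting nor teach it to rely on different features. The only issue is whether the stored files will give labels as good as the originals do. The right disturbance for that test is exactly the rounding that the archive will use.

The work should proceed as she has laid it out.

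1. Copy the 18 clouds and round each coordinate to the nearest 0.1 mm, keeping each point's colour, normal and hand label attached.
2. Run the original and rounded versions through the program with the same settings.
3. For each plant and version, count the true positives (TP), false positives (FP) and false negatives (FN) for stems, and then for leaf stalks.
4. Calculate F1 = 2TP / (2TP + FP + FN) for each of the two classes.
5. Subtract each rounded score from its original score, and average the differences over plants, separately for each class.
6. Compare both averages with her limit of 0.01.

A loss of 0.002 in each class would be a fifth of what she is prepared to accept. With that result, she should convert the archive to 0.1 mm precision.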